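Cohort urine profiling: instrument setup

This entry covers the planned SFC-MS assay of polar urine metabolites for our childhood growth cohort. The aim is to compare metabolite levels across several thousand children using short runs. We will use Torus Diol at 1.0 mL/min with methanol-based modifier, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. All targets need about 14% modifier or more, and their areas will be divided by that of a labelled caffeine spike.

On this configuration, caffeine's MS area has an RSD of roughly 15% from the conventional 2% start, even with make-up flowing and retention constant.

1. Start at about 10% during development. Runs are shorter, and experience suggests less scatter with separation intact, though this lacks systematic testing.
2. Inject spiked pooled urine six times from each start, recording MS and UV, because behaviour in urine still needs confirming.
3. Compare area RSDs for the standard and a later UV-absorbing metabolite. Scatter only in the standard's MS signal points towards the MS end. Use caffeine-free urine, since UV cannot distinguish the label.
4. Inspect the earliest metabolites, because they are the likeliest to lose resolution.
5. If UV also scatters or 10% fails to help, review diluent, injection volume, points per peak and integration, which also affect areas.

Why does the early peak scatter? Most probably the spray pulses while the eluent is largely CO2, although that mechanism is unconfirmed. If 10% improves the standard's precision and preserves separation, fix it as the cohort's starting condition.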